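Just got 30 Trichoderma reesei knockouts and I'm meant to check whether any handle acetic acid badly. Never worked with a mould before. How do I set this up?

Compare colony growth with and without acetic acid, always alongside the knockouts' parent strain. Grow everything on potato dextrose agar for a week at 28°C in the light. Harvest spores in 0.05% Tween 80, filter through Miracloth, count and dilute to a million per mL. Freeze spares in 20% glycerol, and handle strains singly in a biosafety cabinet because spores drift.

First test the parent on glucose minimal agar with 0, 10, 20, 40 and 80 mM acid, added after autoclaving. Buffer every plate to pH 4.5, since toxicity depends strongly on pH.

At the dose that roughly halves growth, spot 2 µL centrally on triplicate plates. Measure diameters daily before colonies reach the edge, and divide each strain's growth rate by its untreated value, noting any delayed start separately. Repeat anything clearly worse than the parent with fresh spores. If the strains are meant for liquid culture, check them there too, as the formats may disagree.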